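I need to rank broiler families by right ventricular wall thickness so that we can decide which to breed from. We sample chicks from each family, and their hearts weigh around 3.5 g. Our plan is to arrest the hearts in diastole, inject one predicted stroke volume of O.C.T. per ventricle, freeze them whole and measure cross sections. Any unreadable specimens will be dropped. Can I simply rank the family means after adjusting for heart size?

Each thickness in your spreadsheet will come from a wall that had to survive freezing around its contents. At one stroke volume, the right wall can split, probably because it hardens while the medium is expanding. If thinner walls fail more readily, dropping them will raise some family means and could change your ranking. Adjusting for size cannot recover those birds.

Change the fill first. Calculate 0.175 × M^1.05 mL from heart mass M in grams, and put only half into each ventricle, about 0.33 mL for a 3.5 g heart. This should keep the cavities readable. The evidence for that exact fraction is slim, so freeze and cut some spare hearts, reducing it if you see tears or escaped medium. Apply your final fraction to every family.

Then measure true transverse sections at a common level and divide thickness by 2 × √(A/π), where A is total section area. Rank families on that comparative index, with its uncertainty. Exclude torn hearts, but tally them by family so that uneven losses are visible.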